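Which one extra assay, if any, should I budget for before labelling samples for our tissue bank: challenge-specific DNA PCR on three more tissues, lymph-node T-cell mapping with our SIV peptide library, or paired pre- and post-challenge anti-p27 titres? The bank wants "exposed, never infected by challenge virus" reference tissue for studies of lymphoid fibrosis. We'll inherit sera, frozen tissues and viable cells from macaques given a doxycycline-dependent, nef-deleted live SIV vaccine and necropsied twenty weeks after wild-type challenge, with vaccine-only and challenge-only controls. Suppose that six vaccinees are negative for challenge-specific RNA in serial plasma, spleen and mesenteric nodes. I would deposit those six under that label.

The live vaccine does more than protect these animals. It makes Gag, so it induces anti-p27 antibodies, and continued vaccine expression could raise titres without any challenge infection. A small, contained infection might equally leave them flat. Paired titres would therefore be hard to interpret, as would T-cell responses to any protein the two viruses share.

The nef deletion, though, provides a marker as well as attenuation. Only the challenge virus can make the missing Nef sequence, so T cells recognising it would point to challenge antigen, even if replication ended before necropsy or occurred in an unsampled site. You have viable cells, vaccine-only animals to establish background, and challenge-only animals to show that the response is detectable. Peptides from any retained, translated part of Nef would not count. DNA PCR is also specific and could find silent provirus that your RNA tests missed, but three more tissues would still leave most sites unexamined. Immune memory better addresses whether infection ever happened, although a brief infection might prime no detectable response, and exposure alone might occasionally prime one.

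The treatments also matter to the bank's users. Vaccine virus replicates in lymphoid tissue and may itself promote collagen deposition, while doxycycline inhibits matrix metalloproteinases and alters inflammation. Either could shift a fibrosis baseline in an animal that completely resisted challenge. Your vaccine-only controls would share those effects, so resemblance to them would not establish that the tissue is normal.

Budget for lymph-node T-cell mapping, with the decision resting on peptides covering the deleted Nef region. Withhold any animal responding reproducibly above the vaccine-only background, and treat negatives as uninformative if the challenge-only controls fail to respond. Because even valid negatives cannot prove "never infected", deposit the remainder as "live SIV vaccinated, doxycycline treated, challenged, no challenge infection detected", with the supporting assays named.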